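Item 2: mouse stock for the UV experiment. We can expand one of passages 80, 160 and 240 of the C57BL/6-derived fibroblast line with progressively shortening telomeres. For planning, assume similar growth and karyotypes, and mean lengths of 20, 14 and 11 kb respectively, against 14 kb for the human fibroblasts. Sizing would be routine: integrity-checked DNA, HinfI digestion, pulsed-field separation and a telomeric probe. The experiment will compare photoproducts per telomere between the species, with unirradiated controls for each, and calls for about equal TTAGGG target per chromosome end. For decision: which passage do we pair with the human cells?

A telomeric probe on a pulsed-field blot reveals the sizes of restriction fragments that contain telomeric repeats. Each terminal fragment runs from the last HinfI site to the chromosome end, so it includes both the TTAGGG tract and any adjoining DNA that the enzyme leaves uncut. The experiment needs equal tracts, whereas the apparent match at passage 160 is between whole fragments.

Are the fragment sizes themselves trustworthy? Integrity checks guard against degradation, and pulsed-field separation suits this range. Similar growth and karyotypes give little reason to prefer one passage on other grounds. None of that tells us how much of each fragment is TTAGGG.

Can the uncut portion be assumed to cancel? Within one mouse line it should be roughly constant, so the ranking of passages is credible. Between species it need not cancel, because subtelomeric sequences, variant repeats and restriction sites differ. In human cells this portion commonly amounts to a few kilobases, a substantial share of 14 kb.

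Could that change the choice? Suppose, for illustration, that the human fragments contain 4 kb of other sequence and the mouse fragments 1 kb. The human tract would be 10 kb, passage 160 would carry 13 kb, and passage 240 would be the match. Equal offsets would favor passage 160, while a much larger mouse offset would favor passage 80. The stated lengths cannot distinguish these cases.

Would the unirradiated controls rescue a mismatch? They remove background signal, but a longer tract still offers more adjacent pyrimidines to UV. Thirty percent more target could therefore look like a species difference in susceptibility.

Before expanding anything, compare the three passages and the human cells in one batch of quantitative metaphase FISH with a telomeric PNA probe. Signal at chromosome ends tracks repeat content without counting the flanking DNA, and interstitial repeats can be excluded. Expand the passage whose mean signal per end is closest to the human value, choosing passage 160 only if it wins that comparison.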